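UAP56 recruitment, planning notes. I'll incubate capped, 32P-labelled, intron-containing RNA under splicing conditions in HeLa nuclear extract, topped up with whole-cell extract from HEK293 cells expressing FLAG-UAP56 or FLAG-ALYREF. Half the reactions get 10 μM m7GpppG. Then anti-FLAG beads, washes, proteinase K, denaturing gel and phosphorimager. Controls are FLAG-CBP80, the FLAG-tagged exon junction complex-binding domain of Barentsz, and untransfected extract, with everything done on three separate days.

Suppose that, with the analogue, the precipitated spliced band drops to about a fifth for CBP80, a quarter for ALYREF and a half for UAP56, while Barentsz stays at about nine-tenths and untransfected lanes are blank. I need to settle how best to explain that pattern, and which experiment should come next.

Follow one transcript through the reaction. Normally its cap picks up the cap-binding complex within minutes, it is spliced, and it acquires an exon junction complex and export factors. With the analogue present, much of the cap-binding complex is occupied elsewhere. That could slow splicing or expose the RNA to decay, leaving less product for any bait to recover. However, explaining your drops this way would require losing half to three-quarters of the spliced RNA, and Barentsz recovers nine-tenths. The message is evidently still made, survives and carries its junction complex. Normalising to the spliced band in each input will correct the small remainder.

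The RNA then waits on beads and passes through washes, where ATP and analogue are diluted and proteins can leave or rebind. UAP56 grips RNA in an ATP-dependent way, so you measure only its more stable associations. Both arms get the same handling, however, and the fivefold CBP80 drop shows that the competition survives to the readout. Handling could shift the exact fractions, but is unlikely to create the pattern.

The best explanation is that cap-bound cap-binding complex promotes stable association of ALYREF and UAP56 with spliced RNA, while junction complex deposition is largely independent of it. ALYREF tracks CBP80 closely, consistent with a physical link between them. UAP56 is partly dependent, plausibly being stabilised through ALYREF while retaining other contacts with the RNA or splicing machinery. These numbers do not establish an order of recruitment.

Next, I would ask whether the cap is sufficient or must cooperate with the junction complex. After splicing, use an oligonucleotide and RNase H to cut exon one upstream of the junction complex, then precipitate with the same baits. CBP80 should recover the capped fragment and Barentsz the downstream one. If ALYREF and UAP56 follow the capped fragment, the cap end suffices to retain them. If they recover mainly uncut mRNA, as I would tentatively expect, they need both sites on one molecule.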